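Subtracting control from treated tells me everything a reagent did, including things its label never mentions. My reading today gave two examples.

Potassium iodide is applied to Arabidopsis buds to clear hydrogen peroxide, yet repeated doses leave petals with a stronger superoxide signal. The mechanism is unknown, and altered cell shapes cannot safely be blamed on peroxide loss alone.

Aminooxyacetate is supposed to curb bacterial hydrogen sulfide production, yet cultures can give off more. It probably hits sulfide-consuming enzymes as well. Both treatments change a second thing that bears on the outcome.

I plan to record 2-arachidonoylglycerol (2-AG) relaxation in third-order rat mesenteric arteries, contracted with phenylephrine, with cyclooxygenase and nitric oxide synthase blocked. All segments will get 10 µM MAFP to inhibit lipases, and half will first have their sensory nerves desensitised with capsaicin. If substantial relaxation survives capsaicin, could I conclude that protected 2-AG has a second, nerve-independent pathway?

That inference assumes that my inhibitor contributes nothing else to the outcome, just as the iodide experiment does. My equivalent of the extra superoxide is relaxation from MAFP itself, reported above 30 nM and independent of capsaicin-sensitive nerves. Its cause and size are unknown, but it would survive my pretreatment, so I might announce a pathway that 2-AG never uses.

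I have to keep MAFP below the level at which it lowers tone. I will switch to 30 nM for 40 minutes, which is ample to enhance 2-AG relaxation. Contracted segments given MAFP alone should track vehicle throughout a curve's duration, and otherwise I will dilute further. With that settled, I expect capsaicin to nearly abolish the response.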